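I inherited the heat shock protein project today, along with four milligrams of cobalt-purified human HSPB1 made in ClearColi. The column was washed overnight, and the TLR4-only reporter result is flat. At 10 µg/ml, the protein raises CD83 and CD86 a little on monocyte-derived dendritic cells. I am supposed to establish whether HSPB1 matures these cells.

That flat result only speaks for TLR4. Lipoproteins could have survived the wash and caused this rise, so I still want polymyxin B resin.

I'll dialyze into phosphate-buffered 150 mM NaCl at pH 7.4, adjust to 1 mg/ml and hold some back untreated. Each milligram gets 200 µl of resin, washed twice in endotoxin-free PBS, and 8 hours of mixing at room temperature. The recipe is thinly tested, so I'll check stability and recovery on a little first. Then I'll remove the beads, sterile-filter, remeasure and freeze aliquots.

My choice of reporter matters because ordinary THP-1 reporters could detect lipopeptide beautifully and still understate this contamination. I need the NF-κB line with added TLR4, MD2 and CD14. I'll run matched treated and untreated doses around 10 µg/ml on 50,000 cells in 100 µl, alongside buffer, ultrapure LPS and lipopeptide, and read live-cell fluorescence at 24 hours.

If my working dose exceeds buffer, I'll try fresh resin. Either way, I won't credit HSPB1 with maturation until a mammalian-expressed version reproduces it.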